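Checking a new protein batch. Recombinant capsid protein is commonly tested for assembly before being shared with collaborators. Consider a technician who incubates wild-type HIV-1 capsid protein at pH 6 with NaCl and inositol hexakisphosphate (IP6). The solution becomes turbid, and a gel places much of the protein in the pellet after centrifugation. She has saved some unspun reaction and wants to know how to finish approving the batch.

The source of a capsid protein determines which buffer makes a fair test. With HIV-2 protein, a chloride buffer can wrongly condemn a good batch, because NaCl does not support assembly even at 3 M with IP6 present. In 1 M glutamate, that protein begins assembling within minutes. It should also be held at pH 7.0 for cones and tubes, since lower pH favors spheres. Reports on HIV-2 are not uniform, and anyone handling it should compare the two salts directly.

The technician's batch, however, is HIV-1 protein. NaCl, IP6 and pH 6 are established conditions for its cones, and both of her measurements behave as expected. She has no reason to substitute glutamate, which can alter particle shape and would complicate comparison with earlier batches.

She should finish in the ordinary way by negatively staining the saved sample, because turbidity and pelleting cannot distinguish lattices from aggregates. She then classifies at least 50 particles from several areas of the grid. If the usual ordered cones are present, the batch passes.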